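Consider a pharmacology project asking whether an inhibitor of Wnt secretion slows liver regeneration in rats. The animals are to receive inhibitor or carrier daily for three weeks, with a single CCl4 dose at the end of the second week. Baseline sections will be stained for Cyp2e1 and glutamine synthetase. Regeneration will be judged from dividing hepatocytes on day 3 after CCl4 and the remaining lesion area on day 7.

The natural first move is to compare the two arms directly, perhaps using baseline Cyp2e1 area to estimate how much tissue each had to replace. However, disturbing zonation before a challenge can change the injury itself. In mice, different zonation mutants show undetectable, reduced or unchanged CCl4 damage, and even those with no detectable damage retain some Cyp2e1 staining. That is reason to check in pretreated rats, where fewer dividing cells could reflect a smaller wound.

Run a pilot with about three rats per arm, plus inhibitor-treated rats given oil in place of CCl4. Measure serum ALT and AST on days 1 and 2, and necrotic area on day 2. If the arms match, keep the schedule. If pretreatment lessens the damage, first try giving CCl4 before starting the inhibitor, and repeat the measurements. Should the arms still differ, later differences cannot be assigned to regeneration alone.

Where no pilot is possible, start the inhibitor after CCl4 and record early injury in both arms of the main experiment.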